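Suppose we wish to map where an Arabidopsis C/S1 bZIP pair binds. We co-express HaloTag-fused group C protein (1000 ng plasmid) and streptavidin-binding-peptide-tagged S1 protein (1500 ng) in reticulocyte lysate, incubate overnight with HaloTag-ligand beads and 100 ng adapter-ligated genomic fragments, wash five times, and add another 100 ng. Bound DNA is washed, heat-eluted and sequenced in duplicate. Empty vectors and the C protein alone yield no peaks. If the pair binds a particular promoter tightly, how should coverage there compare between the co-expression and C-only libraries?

Picture the C protein as it emerges in the lysate. Its S1 partner is being made in the same tube, and their leucine zippers favour pairing with each other. Overnight, the HaloTag attaches C covalently to a bead, bringing S1 along, and the two basic regions can grip a matching genomic fragment. In the C-only reaction, the protein reaches the beads too, but your lack of peaks shows that it retains no specific DNA detectably.

The pair's most vulnerable period is the five washes. S1 is held noncovalently, and any that leaves is discarded, so the second DNA addition could meet beads bearing mostly unpaired C. To erase the signal, though, nearly all the pairs would have to separate. These are preferred partners, tight DNA binding further stabilizes the dimer, and the high local concentration on the beads favours recapture. Some loss is likely, but it should reduce peak height without abolishing the peak. Surviving dimers can bind more fragments from the second addition, and heat releases the DNA only after selection is finished.

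S1 may also spend the night paired with itself, competing for the same promoter. Those homodimers have no HaloTag and are washed away. They would have to sequester nearly all the target fragments to matter, which is unlikely against a tightly binding heterodimer, and the fresh DNA arrives after they have gone.

You should see a clear peak over the promoter's binding site in both co-expression replicates, with only background coverage there in the C-only libraries. Compare depth-normalized coverage against the surrounding background, since amplification can produce plenty of reads even from a nonspecific eluate. The enrichment would indicate S1-dependent binding by the C-containing complex in vitro, although its fold size can't be predicted from these details.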